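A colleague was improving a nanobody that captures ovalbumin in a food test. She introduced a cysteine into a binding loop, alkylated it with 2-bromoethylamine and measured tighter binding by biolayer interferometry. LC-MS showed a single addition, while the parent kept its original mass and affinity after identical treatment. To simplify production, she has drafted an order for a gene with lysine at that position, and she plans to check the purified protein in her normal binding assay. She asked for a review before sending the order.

Her plan is sound, and she should send the order.

Replacing a chemically installed side chain with its natural counterpart calls for special caution when the side chain was made by adding a thiol to dehydroalanine. That route flattens the alpha carbon and restores it as a mixture of D and L forms. An improvement might then depend on a configuration or loop shape that translation does not supply, so it has to be treated as specific to the modified protein.

She used 2-bromoethylamine on cysteine, however. This reaction takes place at sulfur and leaves the alpha carbon untouched. Her improved nanobody already carries an L residue that closely resembles lysine in length and charge. There is no D epimer to account for, and her treated parent gives no sign of side reactions. Lysine is the sensible next construct.

The work can follow the ordinary course.

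1. Order the lysine construct and verify the clone by sequencing.
2. Express and purify it under the conditions used for the parent.
3. Confirm its intact mass, and check by size exclusion chromatography that it is monomeric, since aggregates can exaggerate binding.
4. Measure its concentration and run the usual interferometry dilution series, with the parent and the alkylated protein as references.
5. Fit the binding constants and move the lysine version into production if its affinity meets the needs of the food test.

The two proteins may differ somewhat, because a sulfur in place of a methylene group slightly changes the side chain's geometry and the basicity of its amine. Her planned assay will reveal any difference that matters. She has no reason to investigate epimers or to reserve a budget for chemical production before trying the mutant.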